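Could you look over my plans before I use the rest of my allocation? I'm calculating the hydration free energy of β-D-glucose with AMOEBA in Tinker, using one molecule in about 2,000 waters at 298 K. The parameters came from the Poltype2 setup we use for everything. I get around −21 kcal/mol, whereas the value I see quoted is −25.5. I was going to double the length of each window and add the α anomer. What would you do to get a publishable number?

Hold off on longer windows. Your gap is about what I would expect if the setup scales hydroxyl oxygen quadrupoles to 0.7. That setting was chosen for small alcohols. It blunts the description of the lone pairs, costing glucose roughly 1 kcal/mol at each of five hydroxyls, which sampling cannot recover.

Start by putting your final parameters beside the unscaled Poltype2 values. If the oxygen quadrupoles were reduced, divide all their components by the factor used, so they return to 100%. Don't add scaling to the hydrogens. Check also that you used grid-based distributed multipole analysis, as my expectations may not hold otherwise.

Next, prepare α the same way and re-equilibrate both anomers. For each, find the free energy of switching off electrostatics in vacuum, then subtract the free energies of switching off electrostatics and van der Waals interactions in water. Do this three independent times and quote the spread, which will usually exceed the bootstrap error. Your β result should move to about −26 kcal/mol. Compare with experiment only after weighting β at 64% and α at 36%.

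Agreement alone won't prove much, because glucose's tiny vapor pressure makes −25.5 uncertain. Count hydrogen bonds to water with donor–acceptor distances under 3.5 Å and angles over 145°, looking for about 11. Donor lifetimes should be roughly 8 ps, which is more realistic for β than α. At 0.1 mol/kg, diffusion should approach 6.6 × 10⁻¹⁰ m²/s after finite-size correction. Don't rely on hydration-shell structure, which looks much the same either way.

In the paper, limit your claim to about 0.5 mol/kg or less. Near 4 mol/kg, expect diffusion around fivefold too slow, twice the slowdown with scaling. If you go on to α1→4 oligomers, validate their torsions separately. Other sugars are untested, so try 0.7 and 1.0 against independent data, and keep your existing setup for small alcohols.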